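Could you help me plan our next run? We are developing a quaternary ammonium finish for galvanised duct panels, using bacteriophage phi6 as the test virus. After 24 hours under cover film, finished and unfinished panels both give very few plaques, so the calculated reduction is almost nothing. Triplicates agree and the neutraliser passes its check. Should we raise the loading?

Keep the loading for now. The zinc surface may itself reduce phi6, hiding an active finish. Check by repeating with three empty sterile plastic dishes, treated identically for the same duration. Subtract the unfinished panels' mean log titre from the plastic's. A large difference implicates the metal, since both surfaces had equal time for natural decay. If both collapse, shorten the exposure.

If the metal is active, dry 75 µL drops on all three surfaces in a safety cabinet for roughly three hours, then titrate. Provided unfinished metal now resembles plastic, unfinished minus finished measures your finish.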